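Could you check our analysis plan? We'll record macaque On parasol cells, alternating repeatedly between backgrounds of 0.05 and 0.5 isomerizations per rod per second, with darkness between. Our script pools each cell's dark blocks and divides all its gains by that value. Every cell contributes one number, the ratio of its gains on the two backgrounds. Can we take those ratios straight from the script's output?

Your pooled blocks look identical but follow different exposures, and living tissue often responds according to what it has just experienced. In these cells, weak responses are nonlinearly suppressed in darkness, apparently less so after light, even with negligible bleaching. Your divisor may well be inflated. That is why anyone needing true dark gain measures it before any background, and tracks drift near 0.05 instead.

To mislead you, though, the dark value must reach your result or decide which data you keep. You keep every cell, and both gains share one divisor, which cancels exactly: (A/D)/(B/D) is A/B whatever D may be.

So use the script as it stands. Take the ratio of the two normalized gains within each cell, and summarize those ratios across cells.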